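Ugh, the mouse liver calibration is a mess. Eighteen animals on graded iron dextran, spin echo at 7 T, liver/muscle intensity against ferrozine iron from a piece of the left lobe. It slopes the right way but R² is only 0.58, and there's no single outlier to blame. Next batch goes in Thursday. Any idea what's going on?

My best bet is that the liver signal is reaching the noise floor. At 7 T, loaded liver can have a T2 of just a few milliseconds, so an ordinary spin echo barely separates the higher doses. Plot the log of the ratio against iron and compare liver signal with background. A plateau at high iron points to this. On Thursday, use your shortest TE and add a multi-echo gradient echo starting near 1 ms, fitting R2* with a noise floor term.

If the scatter is similar at all doses, suspect the tissue measurement. Assay two or three pieces from a few remaining livers, with duplicate aliquots and a spiked sample. Disagreement between pieces calls for homogenising the lobe and matching your region to it. Use dry weight and a complete acid digestion, since mild extraction can miss stored and dextran-bound iron.

Next comes coil shading, especially with a surface coil. If moving the muscle region changes the ratio appreciably, switch to a volume coil or rely on R2*. Gate on respiration if you see ghosts. Dividing by muscle can also add the muscle's own scatter, especially at short TR. This may not matter at 7 T, but if you used a volume coil with fixed gain and scaling, check whether liver signal alone predicts ln(iron) better than the ratio.

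Try one top-dose mouse before committing the batch. If its liver is gone by the second echo, you need ultrashort TE imaging or lower doses. Freeze the remaining liver this time so you can repeat assays.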